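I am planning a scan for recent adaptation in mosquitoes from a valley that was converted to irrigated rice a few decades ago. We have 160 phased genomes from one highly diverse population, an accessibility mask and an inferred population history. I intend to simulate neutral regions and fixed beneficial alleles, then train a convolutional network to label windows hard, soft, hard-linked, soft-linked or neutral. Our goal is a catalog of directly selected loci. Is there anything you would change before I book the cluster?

Change the training classes first. Some favored alleles may not have fixed yet, and your network would file most partial hard sweeps under linked, however well centered they were. Very few would surface as soft, so your catalog would omit the majority.

1. Add four classes: partial hard, partial soft and their two linked counterparts. This matters most, typically bringing the majority of partial hard sweeps back while the other classes hold up.
2. Run about 2,000 simulations per class under your history. Draw partial sweeps' final frequencies uniformly between 0.20 and 0.99, and soft sweeps' starting frequencies up to 0.20.
3. Use 11 subwindows, with selection in the central one for sweeps and a random flanking one for linked classes.
4. Impose your mask and estimated mispolarization rate.
5. Compute diversity, frequency-spectrum, linkage, iHS and SAFE summaries. Normalize each across subwindows, place related rows together, and train.

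Not every group sees the same behavior, so run held-out partial sweeps through both the five-class and nine-class networks and see where they land. In the real scan, consider introgression and balancing selection as alternative explanations for partial calls.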